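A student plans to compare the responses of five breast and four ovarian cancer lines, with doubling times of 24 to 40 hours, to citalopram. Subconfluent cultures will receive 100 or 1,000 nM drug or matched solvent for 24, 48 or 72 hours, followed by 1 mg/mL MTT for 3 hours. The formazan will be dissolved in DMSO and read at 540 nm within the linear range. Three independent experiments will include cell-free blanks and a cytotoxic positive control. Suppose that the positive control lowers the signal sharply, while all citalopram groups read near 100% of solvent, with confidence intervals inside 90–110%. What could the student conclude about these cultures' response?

I first wonder whether the drug could run out. Assuming 100 µL wells, 10,000 cells occupy roughly 20 nL, so even hundredfold accumulation of this weak base would remove only about 2%. Citalopram is fairly stable and should remain largely unbound in ordinary culture serum. Both doses comfortably exceed its low-nanomolar affinity for the serotonin transporter, although they are well below the tens of micromolar at which such drugs typically become cytotoxic.

Next I compare growth with exposure time. In 24 hours the cells double only 0.6 to 1 times, so a modest slowdown could hide. By 72 hours they could double 1.8 to 3 times, and a 20% slower growth rate would lower the signal by roughly 22 to 34%, well outside these intervals. Controls reaching confluence could shrink that gap, which merits a look at the wells, but crowding is unlikely to conceal an effect in all nine lines at every time. Linear readings also argue against assay saturation.

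Could increased MTT reduction per cell mask cell loss? It would have to cancel that loss almost exactly across lines, doses and times, which I find implausible.

I would conclude that 100 and 1,000 nM citalopram changed MTT reduction by no more than about 10% in any of these cultures over 24 to 72 hours. With a working positive control, this is an informative negative, consistent with no appreciable effect on viable cell number and no evident difference between breast and ovarian lines. It does not address higher doses, longer exposures or responses such as migration.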